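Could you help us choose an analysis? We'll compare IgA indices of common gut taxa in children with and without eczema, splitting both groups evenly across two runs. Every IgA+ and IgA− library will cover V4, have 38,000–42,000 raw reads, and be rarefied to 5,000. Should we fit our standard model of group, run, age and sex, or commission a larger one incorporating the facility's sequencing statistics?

Most people would ask about run effects, but your even split keeps those apart from eczema.

My own question about any derived score is whether something irrelevant can push it further in one group. Listeners labelling tones as rising or falling, for instance, are swayed by overall pitch, so high sounds collect extra "rising" answers. The IgA index can similarly respond to the raw depth difference between a child's two fractions, even after equal rarefaction. Where that difference varies, it needs testing and including as a covariate, since it could imitate or conceal a disease effect.

But the depths must actually differ for this to happen. Your libraries will all fall between 38,000 and 42,000 reads, so no pair can be more than about a tenth apart. With paired depths that similar throughout, adjustment matters little. Rarefy as planned and use your standard model.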